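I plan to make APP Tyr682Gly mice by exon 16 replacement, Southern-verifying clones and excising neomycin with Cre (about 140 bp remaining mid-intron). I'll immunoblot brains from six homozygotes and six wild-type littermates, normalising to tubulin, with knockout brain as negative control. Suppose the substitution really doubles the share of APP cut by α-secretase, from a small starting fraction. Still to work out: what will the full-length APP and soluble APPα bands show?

α-Secretase cuts full-length APP to release soluble APPα. When that route takes only a small share, doubling it doubles the product while barely denting the precursor. As a rough illustration, going from 5% to 10% leaves 90% rather than 95% for other fates.

Could the targeting itself change APP expression? A retained neomycin cassette might, but mine will be excised. The native promoter remains, and 140 bp in mid-intron, away from the splice sites, is unlikely to disturb transcription or splicing.

Relative to tubulin, I expect full-length APP to look essentially the same in both genotypes and soluble APPα to be roughly twice as strong in homozygotes. Knockout brain should lack both bands.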